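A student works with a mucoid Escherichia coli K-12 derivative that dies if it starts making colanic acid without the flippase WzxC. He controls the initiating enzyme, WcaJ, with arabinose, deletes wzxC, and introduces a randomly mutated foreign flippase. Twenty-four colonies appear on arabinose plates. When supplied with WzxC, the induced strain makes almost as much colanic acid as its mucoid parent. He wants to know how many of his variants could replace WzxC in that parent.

**Question 1. Does the similarity in yield justify expecting nearly all the variants to work?**

No. Both yields were obtained with WzxC, so the gap between them does not measure the added strain on a weak substitute. Inducible entry can make survival easier even when output looks normal. Selected variants may have only just enough activity, and a limiting later step could mask a greater precursor supply in the parent. Neither explanation has been directly established. He should allow for most variants failing, while treating the actual number as unknown because the evidence supports no general conversion factor.

**Question 2. What should he learn from the strains he already has?**

He should drop survivors that lack colanic acid, since shutting down synthesis also prevents death. Retransforming the remaining alleles will show whether they cause rescue, though only under selection conditions. He should then measure polymer per cell mass against both the parent and the induced selection strain carrying WzxC, and compare colony size and cell shape. A variant with low yield may be marginal however convincing its plate looks. One with normal yield and shape may have better prospects, but still needs testing.

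**Question 3. Which experiment gives the number he wants?**

He needs a strain with wcaJ under native control and an inducible wzxC at another location. With that copy on, he replaces the original wzxC coding sequence with each remaining variant, leaving the promoter and ribosome-binding site intact. Continuous export during construction avoids selecting suppressors.

Next he plates serial dilutions of every construct with and without inducer, using WzxC and the unmutated foreign flippase as positive and negative controls. He scores colony size and calculates uninduced colony count divided by induced colony count, corrected for dilution. For variants that pass, he deletes the inducible wzxC to exclude leaky expression and confirms colanic acid production. He reports this number separately from the number that rescued on arabinose.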